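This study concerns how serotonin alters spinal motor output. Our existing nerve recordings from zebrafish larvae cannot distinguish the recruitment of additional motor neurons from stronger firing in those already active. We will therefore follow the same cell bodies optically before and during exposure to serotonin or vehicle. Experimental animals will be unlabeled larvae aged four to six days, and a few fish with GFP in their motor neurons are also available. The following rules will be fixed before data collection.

Cell identity depends chiefly on loading. Anesthetized larvae will lose only their midbody skin, bilaterally, before spending sixty light-protected minutes in 50 µg/mL Calcium Green-1 AM. Motor axons in undisturbed muscle are the likely path inward, making nerve exposure needless. Cutting deeper might destroy that path or label interneurons, whose drug responses we would then misattribute. Torn muscle or a shortened incubation, which may leave cells dim, will mean exclusion.

Because support for selectivity is modest, the GFP fish will receive Rhod-2 AM by the same procedure, solely to verify labeling. We expect roughly four fifths of GFP cells to contain dye and only a few percent of dyed cells to lack GFP. Similar distribution of Calcium Green remains an assumption.

Washed, paralyzed larvae, free of anesthetic, will be filmed at 20 Hz during nerve recording. A response is a background-corrected rise exceeding 10% of a ten-frame resting mean, subject to a noise check. Initially quiet cells will be retained, and each larva's change in active fraction will be compared between treatments.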